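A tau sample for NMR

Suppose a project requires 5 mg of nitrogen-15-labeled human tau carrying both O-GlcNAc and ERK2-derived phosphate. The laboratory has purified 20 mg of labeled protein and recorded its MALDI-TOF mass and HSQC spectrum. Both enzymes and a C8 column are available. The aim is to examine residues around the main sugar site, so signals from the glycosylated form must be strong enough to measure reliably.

The decisive choice is to enrich for sugar while tau is still unphosphorylated. Heavy phosphorylation makes tau roughly 1.4 times better at acquiring GlcNAc, but C8 then provides no detectable enrichment. By contrast, ERK2 adds nearly the same total phosphate whether or not sugar is present.

Treat 0.8 mM tau with 10 µM O-GlcNAc transferase and 10 mM UDP-GlcNAc for three days at 31°C and pH 7.6. Heat at 75°C for 15 minutes and centrifuge. Fractionate on C8 with 20–40% acetonitrile in 0.1% TFA over 25 minutes. Calculate sugars per molecule as (fraction mass − labeled starting mass)/203 Da. Retain the richest fractions. Lyophilize the rest, desalt into ammonium bicarbonate, dry again, and repeat glycosylation and separation. Budget for keeping about a third of the input.

Finally, incubate the desalted, enriched tau at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, clarify and desalt it all. Estimate site occupancy from HSQC intensities as modified/(modified + unmodified), expecting the main sugar site to be a little over half filled.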